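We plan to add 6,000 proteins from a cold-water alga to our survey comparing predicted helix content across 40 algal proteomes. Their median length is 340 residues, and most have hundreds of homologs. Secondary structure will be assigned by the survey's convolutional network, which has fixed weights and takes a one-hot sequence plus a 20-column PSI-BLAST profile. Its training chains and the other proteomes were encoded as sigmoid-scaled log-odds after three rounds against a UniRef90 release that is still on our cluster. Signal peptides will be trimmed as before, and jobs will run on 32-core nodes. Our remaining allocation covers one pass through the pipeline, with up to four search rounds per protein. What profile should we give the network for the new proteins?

The network's weights are fixed, so it expects its 20 profile columns to mean what they meant during training. Here that is sigmoid-scaled log-odds from three PSI-BLAST rounds against a particular UniRef90 release. Your other proteomes share that encoding, which matters because any shift caused by processing could look like a biological difference in helix content.

You can afford a fourth round, but most of these proteins already have hundreds of homologs, so it would probably add little information while giving unrelated sequences another chance to enter. A newer database or a different search tool might deepen some alignments, but would also change the profiles for this species alone. Raw frequencies or unscaled scores would fit the same columns while giving the network numbers it wasn't trained to interpret.

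The cold-water origin doesn't persuade me to depart from the recipe either. Cold adaptation can alter amino acid composition, but these proteins should mostly retain familiar folds and find ordinary relatives. The minority with few homologs will get less reliable predictions, as such proteins would in your other algae. A median length of 340 residues is unremarkable, signal peptides are being handled consistently, and the number of cores should affect only speed.

That leaves accidental differences, such as a changed default threshold or column order, as the main avoidable risk. With only one pass available, those are worth catching at the start, and skipping the fourth round leaves room to do so.

Give the network sigmoid-scaled log-odds from three PSI-BLAST rounds against the same UniRef90 release, using the survey's original software version, search settings and scaling script. Before launching, rerun about a dozen proteins from a finished proteome and confirm that they reproduce the stored results, then process all 6,000. I'm very confident this is the right profile for your comparison, because it matches both what the network learned and how the other proteomes were measured.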